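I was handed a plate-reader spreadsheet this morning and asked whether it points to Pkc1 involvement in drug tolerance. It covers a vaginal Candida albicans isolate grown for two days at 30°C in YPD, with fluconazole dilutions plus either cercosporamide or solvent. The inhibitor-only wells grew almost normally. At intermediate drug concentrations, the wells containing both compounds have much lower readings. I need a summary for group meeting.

Do I trust this pairing? I would switch to staurosporine if the antifungal were terbinafine, since cercosporamide can hide sensitization there and reportedly rescues hypersensitive mutants. These wells contain fluconazole, which cercosporamide is known to enhance, so I can use the data as they stand.

I'll subtract blanks, express each series relative to its own fluconazole-free control, and compare the lowest doses giving 80% inhibition. If that endpoint falls with cercosporamide, my slide will say that the result supports Pkc1 involvement, with genetic confirmation needed to settle it.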